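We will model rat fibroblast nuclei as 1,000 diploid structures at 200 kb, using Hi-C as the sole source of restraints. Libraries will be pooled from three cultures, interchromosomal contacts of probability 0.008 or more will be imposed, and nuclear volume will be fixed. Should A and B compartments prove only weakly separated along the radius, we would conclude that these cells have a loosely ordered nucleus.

Review: The inference draws on an absence, after everything under a set magnitude has been excluded. Such exclusion removes modest real contributions across the board, and their loss can pass for biology. Counting only visible mammary organoids, for example, makes a population seem poor in progenitors when its progenitors merely form smaller clones.

The uncounted contributors here are low-probability contacts between chromosomes, which in aggregate organise the nucleus. In simulations based on human fibroblasts, omitting them distorts radial profiles and weakens compartment segregation. That is the very result the authors propose to interpret. I suspect it would arise in rat too, so the loose order could be a product of the settings.

The cutoff of 0.008 should be reduced to about 0.002, retaining contacts even when only a couple of structures will contain them. The authors should calibrate this by taking a well-segregated rat population as ground truth, simulating its map and rebuilding it at several cutoffs, three times each. They may claim weak organisation if it persists at a cutoff that recovers the known profiles, and if independent imaging or lamin DamID agrees.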